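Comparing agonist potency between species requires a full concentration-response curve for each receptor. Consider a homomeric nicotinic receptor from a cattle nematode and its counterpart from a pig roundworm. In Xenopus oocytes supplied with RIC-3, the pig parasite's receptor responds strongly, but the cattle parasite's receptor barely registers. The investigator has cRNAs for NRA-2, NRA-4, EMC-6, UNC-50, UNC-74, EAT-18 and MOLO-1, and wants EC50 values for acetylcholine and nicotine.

The curves depend on first obtaining a usable current, which is best sought by adding accessory proteins individually. Injecting them all is tempting, but helpers that each rescue a receptor can reduce or abolish its current together. This applies even to the presumed partners NRA-2 and NRA-4. Disturbed assembly or competition for translation may be responsible. Either way, a failed pool does not exclude its members.

1. Inject receptor plus RIC-3 as the baseline, with the working relative as a positive control. Begin with 12.5 ng of each cRNA in 50 nL.
2. Devote most oocytes to baseline plus NRA-2, baseline plus NRA-4, and baseline plus EMC-6. NRA-2 is the best supported, and the other four candidates have low priority.
3. Test 12 to 15 cells per group with 100 µM acetylcholine, expecting variable currents of tens of nanoamperes. Compare groups on the same day and continue to at least day three, since day-two currents may be only half as large.
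4. Confirm the leading group in another batch. Add further proteins one by one, keeping a combination only if it surpasses the best single addition. If all single additions fail, try pairs. Equalize total RNA with an unrelated cRNA to separate interference from overload.
5. If currents are still too small for curves, substitute the large intracellular loop of the working relative and repeat the screen. This can increase current severalfold.
6. Build the reciprocal chimera and compare it with the working parent. A loop swap can preserve the broad agonist profile while shifting EC50 values and Hill slopes about twofold and altering relative responses to agonists such as DMPP. Report chimera potencies as approximate.

This guidance rests largely on noisy currents from one receptor and its chimera, so let your own comparisons rank the helpers. Some combinations do help, and established sets, such as RIC-3, UNC-50 and UNC-74 for heteromeric levamisole receptors, should stay intact.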